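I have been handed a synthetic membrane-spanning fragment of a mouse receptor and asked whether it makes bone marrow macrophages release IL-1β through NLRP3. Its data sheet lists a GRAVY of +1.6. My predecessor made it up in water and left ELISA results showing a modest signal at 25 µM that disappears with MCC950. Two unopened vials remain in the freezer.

Something this hydrophobic may never have dissolved. Particles would hide its potency and could activate NLRP3 when engulfed. I'll take a fresh vial straight into neat DMSO at 1 mM, then titrate 0.1–10 µM, watching 1 µM and below, with 1% DMSO throughout. Before naming a pathway, I'll examine both preparations at 200× and repeat MCC950 on each. If only the particulate one is inhibited, I'll suspect an artefact. This reasoning comes from candidalysin, where labs report mixed results, so I need to test it on my fragment.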